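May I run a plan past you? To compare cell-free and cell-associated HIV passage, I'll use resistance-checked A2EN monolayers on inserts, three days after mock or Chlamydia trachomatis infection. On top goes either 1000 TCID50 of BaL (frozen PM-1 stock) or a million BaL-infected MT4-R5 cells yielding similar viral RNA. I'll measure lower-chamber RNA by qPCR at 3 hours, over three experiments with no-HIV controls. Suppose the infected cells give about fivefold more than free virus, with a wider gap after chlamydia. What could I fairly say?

The two inocula differ in producer line and freezing history as well as in cell association. PM-1 and MT4-R5 cells could give virions different infectivity or different host-derived surface molecules. However, RNA appearing below the monolayer within three hours requires no replication, so fitness has little opportunity to act, and particles that lost infectivity on thawing are still counted. Surface molecules could affect attachment, but they would have to produce a fivefold difference between preparations of the same strain from two human T-cell lines, and also respond differently to chlamydia. A modest contribution is plausible, but that full explanation is unlikely.

Exposure also differs because the cells settle on the epithelium and release virus next to it, while free virions are dispersed through the medium. This could contribute substantially, but it is part of how cell-associated delivery works. It limits claims about a particular mechanism without undermining the comparison. Matching viral RNA, as planned, is the appropriate basis for an RNA readout.

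It would be fair to say that, at comparable viral RNA input, infected T cells delivered about fivefold more HIV RNA across A2EN monolayers in three hours than cell-free virus did, and that chlamydia increased this advantage. The mock and chlamydia values should be shown for each inoculum, to confirm that the wider gap reflects increased cell-associated passage. The result would not establish infectivity, transcytosis or transmission in vivo. Free virus harvested from the same MT4-R5 cultures would be a useful refinement, but the conclusion is reasonable without it.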